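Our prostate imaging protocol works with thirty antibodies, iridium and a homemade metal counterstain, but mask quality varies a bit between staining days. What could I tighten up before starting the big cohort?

I would standardize the iridium and homemade counterstain steps first, since masks depend heavily on nuclear contrast and homemade reagents tend to drift. Before changing anything, compare good and bad days on the same raw count scale. Weak nuclei point to iridium, uneven background or speckles to the counterstain, and a drop across all channels to tuning or section thickness. If the images look equally good, work on the segmentation.

Freeze single-use aliquots of one iridium lot, and fix the dilution, time and volume per slide. A usual starting point is 1:400 of the 125 µM stock in PBS for 30 minutes at room temperature. Keep the final water rinse brief and timed, and dry every slide the same way.

For the counterstain, use one stock if it stores well, dilute it immediately before use and time it precisely. If it is ruthenium tetroxide, it is volatile and degrades readily, so keep it cold and tightly sealed in glass, and handle it in a fume hood. On serial sections, try your current concentration, half, a quarter and none, then choose the lowest that shows the architecture. If masks improve without it, reduce it or leave it out of the segmentation input.

If the counterstain is silver nitrate, overlay it with iridium, since the two can precipitate as flakes that pass for nuclei. Dilution may not prevent this, and dropping the silver channel leaves the false iridium signal. I would omit silver from the cohort and outline the tissue with antibody channels.

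Also hold section thickness, slide age and retrieval conditions constant, including cooling time. A single antibody cocktail, frozen in aliquots and checked after thawing, removes much of the pipetting variation.

For segmentation, remove hot pixels, normalize each image by percentiles, and give Mesmer or Cellpose the summed iridium channels plus a membrane composite such as E-cadherin and CD45. Test it against hand-annotated crops from good and bad days, including crowded tumor glands and stroma. Nuclear masks expanded by one pixel are a reasonable fallback.

Finally, run the fixed protocol on three separate days and set acceptance limits for nuclear contrast, cell density and cell area. Include the same control prostate block in every cohort run, and balance clinical groups across days.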